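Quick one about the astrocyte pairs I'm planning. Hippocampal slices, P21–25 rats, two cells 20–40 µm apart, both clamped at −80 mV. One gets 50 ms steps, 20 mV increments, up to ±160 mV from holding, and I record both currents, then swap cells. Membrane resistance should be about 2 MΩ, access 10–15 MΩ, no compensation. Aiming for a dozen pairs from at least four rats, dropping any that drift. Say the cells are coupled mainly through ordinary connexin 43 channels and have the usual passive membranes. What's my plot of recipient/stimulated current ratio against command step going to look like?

With passive membranes and ohmic junctions, both currents scale with the step, so you'd expect a horizontal line.

What could bend it is voltage gating. Connexin 43 channels close substantially when the voltage across the junction reaches roughly 60 mV, so steps of ±160 mV look as though they should make the ratio droop at both ends. But your uncompensated access resistance takes most of the command. With 2 MΩ of membrane in series with 10–15 MΩ, the cell sees only about 12–17% of it, or roughly 19–27 mV at the largest step. The junction sees less still, because the neighbour's voltage partly follows. Connexin 43 barely gates in that range, and what gating there is takes hundreds of milliseconds or longer, against your 50 ms pulses.

So the flat line holds. Expect a small ratio, probably a few percent and varying between pairs, that is the same for both polarities, similar on swapping cells if access is comparable, and noisiest at the smallest steps.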